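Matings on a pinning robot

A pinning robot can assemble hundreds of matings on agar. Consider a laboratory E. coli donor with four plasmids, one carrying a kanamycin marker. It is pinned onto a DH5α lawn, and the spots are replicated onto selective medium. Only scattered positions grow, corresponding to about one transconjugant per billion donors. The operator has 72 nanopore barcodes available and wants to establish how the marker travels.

The usual approach spends every barcode on DH5α colonies, which reveals only what DH5α yields. With rare transfer, even recA⁻ E. coli strains can recover different products. Instead, pin the same donor cultures onto counterselectable DH5α, HB101 and a non-K-12 strain, and sequence 24 independent colonies from each. Evidence for this effect is limited and mixed, so check by comparing the three sets. Then transform each product into one plasmid-free host and mate it into a common recipient and its original recipient. A large frequency increase suggests a rare rearrangement followed by efficient conjugation.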